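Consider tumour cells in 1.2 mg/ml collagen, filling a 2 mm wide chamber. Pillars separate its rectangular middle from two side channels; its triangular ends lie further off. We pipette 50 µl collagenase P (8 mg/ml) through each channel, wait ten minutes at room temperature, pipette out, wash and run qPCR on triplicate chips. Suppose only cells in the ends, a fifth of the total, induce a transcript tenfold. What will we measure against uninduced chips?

With every cell equally likely to be recovered, the expected change is 0.8 × 1 + 0.2 × 10, or 2.8-fold. That calculation requires the ends to supply a fifth of the harvested RNA, so the question is whether ten minutes of digestion reaches them.

Collagenases are large proteins, with a diffusion coefficient of roughly 50 µm² per second in dilute gel. In 600 seconds they spread roughly 0.25 mm, and binding to collagen slows them further. The chamber's centre line is already 1 mm from the channels. Concentrated enzyme, an eroding gel edge and pipetting can plausibly clear much of the rectangle, because liquid can cross between the channels once the gel weakens. The triangular ends lie further away and outside that flow path. Diffusion over even 1 mm takes hours, so they will probably remain largely in place unless the gel pulls out as one piece.

It might seem that incomplete recovery cancels, since uninduced chips are harvested identically. However, every region of a control chip has the same baseline expression, so losing its ends changes nothing after normalisation. Losing the ends of an induced chip removes the entire signal. A housekeeping gene corrects for how much RNA was collected, but not for where it came from, and triplicates will reproduce the same bias.

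If end cells make up a fraction f of the harvest, the measured change is 1 + 9f. Recovering them half as efficiently as the other cells gives 2.0-fold, a quarter as efficiently gives about 1.5-fold, and a tenth as efficiently gives about 1.2-fold.

The likeliest measurement is therefore little or no induction, roughly 1 to 1.5-fold, well short of 2.8. Imaging the ends before and after harvest will show how many cells remain. Digestion should be extended at 37°C until the ends empty, or the residual gel lysed in place and assayed separately.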